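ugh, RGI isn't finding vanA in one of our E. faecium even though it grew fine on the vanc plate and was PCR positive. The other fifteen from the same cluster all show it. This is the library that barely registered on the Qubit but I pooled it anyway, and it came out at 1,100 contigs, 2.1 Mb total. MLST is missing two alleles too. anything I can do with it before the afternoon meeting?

That's almost certainly low coverage. E. faecium should be around 2.8 to 3 Mb, so you're missing over a quarter of the genome, which explains the MLST gaps too.

Map the raw reads to the vanA contig from one of the other fifteen with BWA or Bowtie2, which takes minutes. Reads spread across the operon support carriage, though a handful could be spillover from the pool, and none wouldn't rule it out. You can also rerun RGI with --low_quality to catch partial genes.

At the meeting, call it "vancomycin resistant, vanA PCR positive, sequencing failed QC, repeat pending", and leave it out of the SNP tree. Then make a fresh library, re-extracting if the DNA was weak.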